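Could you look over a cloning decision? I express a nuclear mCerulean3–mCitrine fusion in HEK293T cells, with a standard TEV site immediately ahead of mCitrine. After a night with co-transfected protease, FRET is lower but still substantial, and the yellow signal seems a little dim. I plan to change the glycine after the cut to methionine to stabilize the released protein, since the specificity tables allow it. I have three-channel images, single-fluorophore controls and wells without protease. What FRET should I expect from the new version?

A quick prediction of unchanged FRET would miss that your new reporter may hardly be cut at all. Expect FRET close to the no-protease level. Your remaining signal suggests that cleavage is already slow, probably because folded mCitrine obstructs the site. A penalty that goes unnoticed in a tube with excess enzyme will then show in full.

Start by quantifying what you have. Correct for bleed-through and direct acceptor excitation, obtain the efficiency E per cell, and compute R = E(with protease)/E(without protease). About 1 − R has been cleaved. Complete cutting should bring R close to zero.

Next, run a protease plasmid dose series. A continuing decline in R, with broad scatter among cells, means the reaction is unfinished. Assuming first-order cleavage, the mutant will leave R^f, where f is its relative rate. Use 0.1 as a very rough value for methionine. If your R were 0.7, you would predict about 0.96.

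Then build a different construct. Keep the glycine and follow the site with about ten residues of charged spacer, for example one containing FLAG. This is the change most likely to give almost complete cleavage. Test it beside the original at one shared dose below saturation, where rate differences remain visible.

Finally, investigate the dim yellow signal with a calibrated donor-to-acceptor ratio. A value near two suggests that about half the acceptor has been lost, and a proteasome inhibitor can test the route, which is not firmly established. The spacer can also keep this ratio near one.

Adopt the design if modest protease gives R near zero, uniform cells and a ratio near one. The supporting evidence is narrow and comes from HeLa cells, so confirm it in yours. It is unclear whether charge or distance matters more, or whether a spacer would rescue methionine.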